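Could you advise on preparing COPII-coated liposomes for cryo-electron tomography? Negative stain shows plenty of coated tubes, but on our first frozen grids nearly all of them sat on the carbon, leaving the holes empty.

Most likely the tubes stick to the carbon while blotting pulls the rest away. Negative stain flatters the concentration because the continuous film collects material, so you may also have fewer tubes in suspension than you think.

I'd first try grids with a continuous 2 nm carbon film over the holes, which turns that stickiness to your advantage at a small cost in contrast. Glow discharge gently, apply 3 to 4 µL, and wait 30 to 60 seconds at high humidity before blotting. Graphene oxide gives less background but is fussier. Either support can flatten tubes, so check their cross sections in an early tomogram.

In the same session, try ordinary holey grids with two or three applications, blotting between them, so that the first saturates the carbon. Blot from the back for about 3 to 5 seconds if your plunger allows it. Lacey carbon is also worth including, since long tubes often span its openings.

Look at the ice to decide what comes next. Tubes crowded at the rims of very thin holes suggest exclusion, so blot less. Good ice with few tubes calls for a two- to threefold more concentrated assembly reaction, avoiding pelleting, which damages tubes.

Keep the coat stable with GMP-PNP, use cut tips, minimize sorbitol or sucrose, and add any gold fiducials just before freezing.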